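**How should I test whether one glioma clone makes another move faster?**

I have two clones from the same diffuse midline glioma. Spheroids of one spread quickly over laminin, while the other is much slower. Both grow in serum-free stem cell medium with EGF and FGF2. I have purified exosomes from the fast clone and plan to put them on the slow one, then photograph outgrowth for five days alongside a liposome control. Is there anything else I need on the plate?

**Best answer**

Yes, include wells in which the slow clone's own secretion is turned down. Its exosomes and your growth factors may already saturate migration, so an active preparation could look inert.

First titrate GW4869, trying 10–20 µM, to find a dose that lowers vesicle release per cell and preserves viability for all five days. Expect only partial suppression. Without such a dose, this design cannot answer your question.

Then plate four groups with matched DMSO:

| | Liposomes | Fast-clone exosomes |
|---|---|---|
| Vehicle | A | B |
| GW4869 throughout | C | D |

Give 10 µg/mL of exosomal protein from untreated donors at plating and every 48 hours. Divide each day's area by the starting area.

Your key comparison is D − C, the rescue. Also test (D − C) − (B − A) across independent experiments to see whether suppression uncovered a response.

If D beats C while B resembles A, the exosomes support migration when the recipient's supply is short. That doesn't show they accelerate untreated cells. Evidence for this approach is narrow and saturation is unproven, so consider trying lower growth factor levels too.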